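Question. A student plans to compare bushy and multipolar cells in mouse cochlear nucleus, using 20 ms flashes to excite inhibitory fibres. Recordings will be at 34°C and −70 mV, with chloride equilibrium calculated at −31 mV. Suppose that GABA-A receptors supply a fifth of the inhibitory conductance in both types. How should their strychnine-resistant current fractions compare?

Model answer. Unlike components are being read at a single operating point. Any component that gives little signal there gets undercounted. Thus, screening fungal transferases only with their partner glutathione loses some active enzymes, probably because it obstructs their test substrate.

The operating point here is −70 mV, and signal shrinks as a component's reversal approaches it. Equal reversals would give 20% in both types. However, glycine and GABA currents can reverse near −50 and −65 mV in multipolar cells, against −35 and −45 mV in bushy cells. The fractions would then be about 6% and 15%, suggesting a difference that doesn't exist.

A shared permeant ion therefore doesn't guarantee a shared reversal, or the calculated one. These offsets are unexplained and vary between laboratories, so the student should check in every cell. Collect current-voltage relations from −105 to +15 mV before and during strychnine, correcting for junction potential and series resistance. Derive glycine by subtraction, and report GABA's slope divided by the summed slopes at −60 mV.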